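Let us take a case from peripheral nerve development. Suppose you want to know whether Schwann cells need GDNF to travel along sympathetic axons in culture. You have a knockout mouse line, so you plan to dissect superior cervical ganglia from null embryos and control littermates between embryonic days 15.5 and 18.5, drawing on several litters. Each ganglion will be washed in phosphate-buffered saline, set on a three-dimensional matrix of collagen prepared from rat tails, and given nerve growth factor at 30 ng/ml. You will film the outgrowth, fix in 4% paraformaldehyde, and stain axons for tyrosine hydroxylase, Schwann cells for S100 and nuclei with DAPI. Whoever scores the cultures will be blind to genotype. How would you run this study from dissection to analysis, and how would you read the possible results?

We genotype each embryo, pair nulls with littermates, and culture their ganglia side by side in the same batch of gel and medium. Could collagen from an animal supply the missing GDNF? It would have to carry an active dose, but tail tendon is a poor source, and acid extraction and dilution into a gel should leave traces at most. Rescue by the matrix is therefore very unlikely.

We film at fixed intervals to obtain migration speeds, then fix at a common time. On coded images, we count S100-positive cells with DAPI-stained nuclei along tyrosine hydroxylase-positive axons, and measure their distance from the explant alongside axon length. We treat the embryo as the replicate and compare genotypes within litters, which also matches age.

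If Schwann cells lag along axons of normal length, GDNF contributes to their migration, and adding it back should restore movement. If axons are shorter too, the delay may be secondary. If speed and distance match controls within narrow intervals, we conclude that Schwann cells do not need GDNF to travel along these axons in culture.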